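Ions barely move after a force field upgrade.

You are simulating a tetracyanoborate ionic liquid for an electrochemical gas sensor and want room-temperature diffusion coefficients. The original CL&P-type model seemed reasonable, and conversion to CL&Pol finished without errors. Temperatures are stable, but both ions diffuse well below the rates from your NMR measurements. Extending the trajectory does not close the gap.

Check whether the anion carries CHELPG charges. With polarization, these can drive anion aggregation and make diffusion about four to seven times slower. Rerun changing only those charges to atomic dipole moment corrected Hirshfeld (ADCH) values from Multiwfn, symmetry-averaged, totaling −1, and entered before Drude generation. Verify that Lennard-Jones scaling touches only cation–anion well depths, or diffusion may overshoot tenfold or more. Experience with this fix is confined to a few phosphonium liquids, so confirm that close anion contacts recede and that both density and diffusion match your measurements.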